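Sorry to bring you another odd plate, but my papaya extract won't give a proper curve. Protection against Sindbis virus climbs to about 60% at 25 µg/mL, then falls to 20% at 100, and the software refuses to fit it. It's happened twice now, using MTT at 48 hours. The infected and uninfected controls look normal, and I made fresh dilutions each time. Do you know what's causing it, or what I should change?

Most likely the extract is becoming toxic at the higher doses. MTT can't distinguish cells killed by virus from cells killed by extract, so protection rises and then falls, and a standard sigmoid won't fit.

Run one plate with the same dilutions on infected cells, uninfected cells and medium alone, and inspect it under the microscope before adding MTT.

1. If uninfected cells also lose signal at 100 µg/mL, toxicity is the explanation. Determine the CC50 and fit protection only at doses leaving at least 80 to 90% viability.
2. If solvent rises with dose, it could be responsible. Include matched vehicle wells and hold DMSO constant at 0.5% or less.
3. If cells are rounding up and lifting, papaya proteases may be detaching them, especially with an aqueous or latex-rich extract. Pretreating the extract with the inhibitor E-64 should prevent that.
4. If uninfected cells stay healthy but you see precipitate, cap the series at the highest soluble dose.

Use 1.5-fold steps from 100 down to about 4 µg/mL to define the peak, and subtract the cell-free blanks. If protection still tops out near 60%, report that maximum and its concentration rather than forcing an EC50. Then confirm by virus yield at a nontoxic dose, and fractionate to try separating activity from toxicity.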